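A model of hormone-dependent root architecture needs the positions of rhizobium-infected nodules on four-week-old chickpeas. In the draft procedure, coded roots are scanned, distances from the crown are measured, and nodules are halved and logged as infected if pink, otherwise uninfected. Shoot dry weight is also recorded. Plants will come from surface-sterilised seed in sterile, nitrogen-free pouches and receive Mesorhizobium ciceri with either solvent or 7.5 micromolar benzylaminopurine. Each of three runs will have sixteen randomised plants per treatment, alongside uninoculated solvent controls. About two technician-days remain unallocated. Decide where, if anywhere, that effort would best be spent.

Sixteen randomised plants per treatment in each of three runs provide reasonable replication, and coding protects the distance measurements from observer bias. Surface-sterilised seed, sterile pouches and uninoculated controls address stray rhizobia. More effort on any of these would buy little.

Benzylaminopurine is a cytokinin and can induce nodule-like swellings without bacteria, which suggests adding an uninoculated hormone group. Merely counting swellings in that group would not say which structures on inoculated roots are infected. Cutting them open would answer a more useful question: would the draft ever log a structure without rhizobia as infected? The treated map depends on the answer being no, yet the colour rule comes from ordinary nodules.

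That identifies an untested assumption without showing it to be wrong. The reason to take it seriously is empirical, since chickpea pseudonodules induced at about this concentration can be pink inside after three to four weeks. This rests on sparse, qualitative evidence, and the pigment has not been identified.

The two days should go to checking pink structures in the first run. Add about six uninoculated plants with 7.5 micromolar benzylaminopurine and halve their swellings at the full four weeks. Also section about thirty randomly chosen pink structures from inoculated, treated plants, staining for bacteria-filled cells alongside a few solvent-treated nodules. If either check finds pinkness without infection, only positions verified in stained sections should enter the model.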